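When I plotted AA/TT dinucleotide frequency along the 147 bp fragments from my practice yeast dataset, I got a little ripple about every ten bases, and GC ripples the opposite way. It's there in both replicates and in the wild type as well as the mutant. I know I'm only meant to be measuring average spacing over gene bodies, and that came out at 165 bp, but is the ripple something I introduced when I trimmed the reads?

No, that ripple is real, and it's a good sign. DNA turns about once every ten bases, so it bends the same way around the histones at that interval. AA/TT steps are favoured where the minor groove faces inward, and GC steps where it faces outward, which is why the two are out of phase. It's a classic feature of yeast nucleosomes, and you'd expect it in both wild type and mutant.

Trimming can change read ends, but it wouldn't create opposing ten-base waves across the fragment. You may also see a sharp A/T signal at the very ends, which is just MNase's cutting preference.

Your 165 bp spacing is also the usual value for budding yeast, so carry on. Calculate it separately for each replicate and strain, using all the mononucleosome-sized fragments (say 120 to 180 bp) rather than only those of exactly 147, and judge any mutant shift against the difference between replicates.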